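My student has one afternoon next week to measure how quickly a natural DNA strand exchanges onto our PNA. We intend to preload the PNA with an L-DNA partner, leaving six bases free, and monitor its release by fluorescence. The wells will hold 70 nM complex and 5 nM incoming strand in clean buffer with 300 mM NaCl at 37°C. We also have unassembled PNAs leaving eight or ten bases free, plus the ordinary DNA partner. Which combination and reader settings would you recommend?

Take the PNA with ten free bases and load it with ordinary DNA. Six bases suffice in all-DNA systems, but on PNA each additional toehold base through ten buys up to roughly twice the speed. An L-DNA partner could slow your six-base design by more than another tenfold, and clean buffer gives you no need for its nuclease resistance.

Even the best combination will only get close to 10⁵ M⁻¹s⁻¹, so do not expect the half-minute reaction that all-DNA rules suggest. For a complex in excess at concentration R, 90% completion takes 2.3/(kR). At 70 nM, expect between five and six minutes at best, and allow 18 minutes for k = 3 × 10⁴ M⁻¹s⁻¹.

Have your student read every 15 seconds for an hour, alongside a control already driven to completion. Fit F(t) = F₀ + A[1 − exp(−k_obs·t)] and take k = k_obs/R. Wells with 140 nM complex should double k_obs. My numbers are based on limited sequence variety, so adjust subsequent runs to the rate you find.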